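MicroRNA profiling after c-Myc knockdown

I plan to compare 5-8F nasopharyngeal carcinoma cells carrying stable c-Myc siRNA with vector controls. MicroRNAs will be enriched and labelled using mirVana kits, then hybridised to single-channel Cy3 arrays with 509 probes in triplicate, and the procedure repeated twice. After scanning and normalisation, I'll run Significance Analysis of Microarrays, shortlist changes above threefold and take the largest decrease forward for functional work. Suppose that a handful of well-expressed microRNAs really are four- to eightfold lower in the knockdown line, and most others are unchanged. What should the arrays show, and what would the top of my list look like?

I'm looking for drops of two to three log2 units, against a cutoff of about 1.6. Could noise across 509 probes beat those? If the error on a well-measured log2 ratio is roughly 0.3, the most extreme chance decrease would be about three standard deviations, or 0.9, just under twofold. The error would need to be more than twice that large to rival the real changes. Probes near background can be that erratic, but they should reproduce poorly and score badly in SAM. Sequence-dependent labelling and hybridisation biases largely cancel because I compare each microRNA with itself using the same dye.

I also wonder about compression. Background equal to a tenth of the control signal would turn fourfold into about 3.1-fold and eightfold into about 4.9-fold. Saturation or cross-hybridising relatives could compress particular probes further, so I might lose a borderline candidate, but probably not the whole handful.

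I therefore expect most microRNAs to sit near a ratio of one, with a few reproducibly down by roughly three- to eightfold. My top hit should be one of the truly reduced microRNAs and a sensible choice for functional work, although its exact fold change and rank within that handful may shift on remeasurement.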